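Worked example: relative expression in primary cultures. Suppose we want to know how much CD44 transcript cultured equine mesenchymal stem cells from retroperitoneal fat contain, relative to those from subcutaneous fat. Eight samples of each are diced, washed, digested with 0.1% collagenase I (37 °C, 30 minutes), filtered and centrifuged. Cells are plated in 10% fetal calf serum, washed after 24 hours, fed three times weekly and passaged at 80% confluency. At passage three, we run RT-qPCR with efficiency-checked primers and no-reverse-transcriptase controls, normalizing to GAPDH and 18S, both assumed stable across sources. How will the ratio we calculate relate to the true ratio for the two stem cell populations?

The obvious reading is that the calculated ratio estimates the true one. For each sample, we convert the CD44 Cq to a relative quantity using the measured primer efficiency and divide by the geometric mean of the GAPDH and 18S quantities. We then compare the two sources on a log scale. With stable references and efficiencies near 100%, a normalized Cq one cycle lower in the retroperitoneal cultures means about twice as much transcript.

What could undo this is that digested fat yields more than stem cells. The pellet also contains blood cells, macrophages and endothelial cells, some of which express CD44. If one depot contributed many more of these, and they persisted until harvest, a difference in cell mixture could pass for a difference in expression.

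Consider, though, what happens before we collect RNA. Mature adipocytes float and are discarded, and the wash at 24 hours removes most nonadherent cells. Macrophages attach but divide little, while endothelial cells compete poorly in ordinary serum medium without their growth supplements. Meanwhile, the stromal cells multiply. As a rough illustration, a nondividing contaminant making up a fifth of the attached cells would fall below 1% after six doublings of the rest, a modest amount of growth by passage three. To distort the ratio appreciably, that remnant would need many times more CD44 transcript per cell than the stem cells, which themselves express it strongly. The adherent, fibroblast-like population that remains is what we mean in practice by cultured mesenchymal stem cells, and both sources have undergone the same selection.

The obvious reading therefore holds. Our ratio should approximate the true retroperitoneal-to-subcutaneous ratio for these passage-three populations, with ordinary sampling and assay error. We report it as a fold difference with a 95% confidence interval based on the eight samples per source.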